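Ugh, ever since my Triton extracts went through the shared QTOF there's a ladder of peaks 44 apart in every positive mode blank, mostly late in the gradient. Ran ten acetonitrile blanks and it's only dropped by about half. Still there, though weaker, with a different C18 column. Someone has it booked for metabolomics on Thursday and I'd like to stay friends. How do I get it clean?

That ladder fits Triton's ethoxylate series, and it's probably in both your column and the LC, most likely the injector. Late elution means it enters at or before the column, whereas a dirty source gives a steady background. More acetonitrile blanks will be slow, so switch to stronger washing.

First, run the gradient without an injection, using a clean column and bypassing the injector if possible. If the ladder disappears, blame the injector. If it remains and grows with longer equilibration, suspect the solvents or pump. Infusing clean solvent through a fresh line checks the source separately.

Then clean in this order:

- Remove both columns and keep them for Triton work, since the second is now suspect. Disconnect the MS and send the flow to waste.
- Fit a union and flush with water to clear salts, then equal parts water, methanol, acetonitrile and isopropanol for an hour. Follow with isopropanol for several hours or overnight at low flow, watching the pressure and switching the valves periodically.
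- Use the same mixture as needle wash and make 20 to 30 full-volume injections. If carryover persists, replace the needle seat and rotor seal, then the loop.
- Replace the PEEK tubing to the source, and clean the sprayer, chamber and shield or cone according to the manual.
- Make fresh mobile phases and washes in bottles that have never seen detergent.

By Wednesday, run blanks using your colleague's method and a clean column. Compare extracted ion traces for your strongest ladder peaks with a blank from before your runs, since a little PEG background is normal, and check sensitivity with their QC mix. If direct infusion still shows the ladder, ask the instrument manager about cleaning the transfer capillary and front optics.

Tell your colleague today and order the seat and seal now. If time runs short, connecting another LC to the cleaned source is the quickest way to save Thursday.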